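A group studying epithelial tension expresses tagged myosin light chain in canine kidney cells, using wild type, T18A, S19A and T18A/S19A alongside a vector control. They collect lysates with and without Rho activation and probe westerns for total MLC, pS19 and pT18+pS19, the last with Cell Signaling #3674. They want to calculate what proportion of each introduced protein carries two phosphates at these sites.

Two sites allow four states: unmodified, pT18 alone, pS19 alone and both. Antibody #3674 detects the last state, but on blots it also detects pT18 alone in S19A. Native mono-phosphorylated MLC is mostly pS19, so native lysates conceal this behavior.

It follows that wild type and S19A can give bands, whereas T18A and T18A/S19A cannot. Since ordinary gels superimpose all states, a band cannot establish phosphate number.

The count must therefore come from mobility. Use 10% gels with 30 μM Phos-tag and 60 μM MnCl2, soaking them before transfer for 30 minutes in transfer buffer with 2 mM EDTA and 15 minutes without. Probe parallel blots with all three antibodies, exclude endogenous bands using the vector lane, and align against tagged wild type.

If the total-MLC densities from bottom to top are D0, D1 and D2, the desired proportion is D2/(D0 + D1 + D2). The S19A phospho-signal should coincide with D1. Check that directly, because the pattern was established in porcine endothelium and depends on T18 kinase activity.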